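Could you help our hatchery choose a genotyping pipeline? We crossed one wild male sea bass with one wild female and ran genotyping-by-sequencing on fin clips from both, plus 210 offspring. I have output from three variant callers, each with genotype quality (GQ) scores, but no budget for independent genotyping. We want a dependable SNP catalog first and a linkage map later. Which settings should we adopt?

Sort each caller's entire output into Mendelian classes, and count errors separately in each. False heterozygotes mostly create SNPs where your family has no variation, so callers can tie at shared, segregating markers while delivering very different catalogs. A strict GQ cutoff may not protect you.

1. Exclude stray or poorly sequenced fish, repeats and sites fixed for the alternative allele. Apply a GQ cutoff, then require an 80% call rate.
2. For each site's n called fish, calculate Ho = heterozygotes/n and MAF = minor allele copies/(2n).
3. Treat Ho <0.2 as monomorphic, making every call with the minor allele an error. This count matters most for your catalog.
4. Treat Ho 0.2–0.8 as mappable. With MAF ≤0.37 (AA×Aa), count minor-allele homozygotes and inconsistent parents. With higher MAF (Aa×Aa), count homozygous parents.
5. Treat Ho >0.8 as AA×aa, counting homozygous offspring and heterozygous parents against that class's calls.
6. Vary the cutoff, because GQ scales differ, and choose by comparing monomorphic and mappable errors at equal numbers of mappable calls.

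For the later map, retain sites with Ho around 0.4–0.6 and consistent parents.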